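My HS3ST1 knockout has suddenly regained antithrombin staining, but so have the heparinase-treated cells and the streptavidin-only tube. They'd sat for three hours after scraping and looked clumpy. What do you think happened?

Most likely the cells died or became leaky after scraping and the long wait, and took up your detection reagent nonspecifically. The streptavidin-only tube contains no antithrombin, so this signal can't be evidence that the knockout has reverted. Permeable cells also expose endogenous biotin, and released DNA explains the clumps.

Try regating the existing files on singlets, excluding low forward scatter events and any viability dye positives. If the signal disappears, you have your explanation. Check unstained cells too, as a shift there suggests autofluorescence or changed settings.

For the repeat, I'd make these changes:

- Lift gently with 2 to 5 mM EDTA in PBS, wash, and stain straight away on ice.
- Include a viability dye and aim for over 90% live cells.
- Use buffer with 0.5 to 1% BSA and filter through a 40 µm mesh before running.
- Keep the same controls, with parental cells as the positive.

If healthy singlets still stain with streptavidin alone, suspect aggregated or overconcentrated conjugate. Spin it at about 12,000 g for five minutes and titrate it, or try a fresh vial. If only the tubes given antithrombin stay bright, remake that dilution and check for tube mix-ups. I'd discard this run rather than subtract the background.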